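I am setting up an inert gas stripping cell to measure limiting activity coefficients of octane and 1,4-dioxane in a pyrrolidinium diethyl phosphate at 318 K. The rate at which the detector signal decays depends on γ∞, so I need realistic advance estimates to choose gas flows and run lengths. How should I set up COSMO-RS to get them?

Most people would select BP-TZVPD-FINE for both compounds. That suits dioxane, since FINE does best with ethers, ketones and alcohols, but octane's γ∞ would probably come out around tenfold high, making your planned run far too short. For hydrocarbons in this liquid, begin with BP-SVP-AM1. It costs least and normally gets nearest, though it errs low, and BP-TZVP errs lower. Agreement among labs is patchy, so measure one pilot decay per solute, compare all three levels on the ion-pair basis, and keep for each family the level with ln(predicted/measured) nearest zero.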